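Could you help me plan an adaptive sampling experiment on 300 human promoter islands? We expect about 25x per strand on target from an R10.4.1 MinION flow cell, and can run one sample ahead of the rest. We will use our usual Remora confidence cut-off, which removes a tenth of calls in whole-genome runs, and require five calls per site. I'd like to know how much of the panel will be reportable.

Measure that in your first sample. In human whole-genome data, filtering drives island sites under the minimum disproportionately, so average depth understates dropout. The amount for your design and depth isn't established.

Keep the genome-wide cut-off and compare each site's calls before and after applying it. Count, by genomic context, the sites it takes below five, keeping those already below five apart.

If the panel loses few, continue and report them. If it loses many, switch to Rockfish, which retains all calls, unless you need 5mC and 5hmC resolved separately.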